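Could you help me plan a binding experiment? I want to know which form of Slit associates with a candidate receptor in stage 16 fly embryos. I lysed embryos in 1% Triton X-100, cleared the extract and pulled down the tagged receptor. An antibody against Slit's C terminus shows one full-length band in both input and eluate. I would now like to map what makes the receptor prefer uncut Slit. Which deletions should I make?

Hold off on deletions. Your input has no detectable C-terminal fragment, so the pull-down cannot show a preference, or even how much Slit is cut.

For unknown reasons, some labs see this fragment readily near 80 kDa, while others rarely see it until collagenase reveals it near 40 kDa. Inspect your input at both positions. Also probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage.

If the C-terminal piece is still missing, test for matrix retention:

1. Extract the Triton-insoluble pellet in hot SDS and blot it.
2. Gently Dounce about 75 embryos in 500 µL of M3 medium. Spin at 4,000 × g for five minutes, saving the medium.
3. Wash the cells and resuspend in 20 µL of PBS. Add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside an enzyme-free sample.
4. Spin for seven minutes, then blot supernatants, lysed pellets and medium.

Check that collagenase does not produce the fragment from soluble Slit. Repeat the pull-down once your input contains the fragment, remembering that digestion might alter binding.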